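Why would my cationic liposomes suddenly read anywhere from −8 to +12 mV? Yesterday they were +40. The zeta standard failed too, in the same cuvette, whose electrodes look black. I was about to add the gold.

It's almost certainly the cuvette, given the blackened electrodes and failed standard. Your liposomes are probably fine, but hold the gold until you've checked.

1. Rinse a new cuvette, fill it without bubbles and run the standard.
2. If it passes, measure a fresh liposome aliquot in yesterday's diluent. If that reads near +40 mV, add the gold. If not, check the pH and remake the diluent.
3. If the standard fails, try fresh standard and clean the instrument contacts before calling for service.

Discard the old cuvette and the sample that was in it. Salt and repeated runs blacken electrodes, so measure in about 10 mM NaCl or dilute buffer, or use monomodal mode with fewer runs if you need high salt.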